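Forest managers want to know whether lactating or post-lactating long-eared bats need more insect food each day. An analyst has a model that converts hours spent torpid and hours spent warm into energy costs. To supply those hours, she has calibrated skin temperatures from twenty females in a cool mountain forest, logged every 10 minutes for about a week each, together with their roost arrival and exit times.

**1. How do these records arise, and what does that mean for food estimates?**

Tags follow the skin of bats that may stay cold for days and leave without registering warmth. A cutoff based on the mode or exit reading can therefore label torpid hours as warm, inflating food requirements. Post-lactating females are especially vulnerable, so the class comparison is distorted too.

**2. How should she obtain the hours?**

For each female, she takes the 80th percentile of all valid readings and subtracts 3°C. She totals runs of at least two readings below that value between final return and emergence, or midnight to midnight if the bat stays in. Days missing over 60 minutes are dropped.

**3. When can those hours enter the model?**

She must first see on each plotted trace that the percentile is warm, which requires more than about a fifth of readings to be warm. Where it is cold, torpor hours are lower bounds and food needs are probably overstated. Because the rule lacks physiological validation, she should rerun the model with a higher percentile, with other margins, and without those females.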